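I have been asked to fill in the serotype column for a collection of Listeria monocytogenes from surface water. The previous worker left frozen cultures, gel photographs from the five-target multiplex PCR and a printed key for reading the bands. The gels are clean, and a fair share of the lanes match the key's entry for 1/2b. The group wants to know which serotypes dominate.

I must treat lanes showing only prs and LMOf2365_2059 as provisional. Besides 1/2b, 3b and 7, they could hold a 4b clone lacking LMOf2365_1900, or 1/2a strains that lost lmo0737 and gained LMOf2365_2059. Both live in surface water. Another PCR would faithfully reproduce the same bands, so I need independent evidence. I will either cluster their core genomes with references of known serotype, identifying both lineage and clone, or obtain full O and H serology. Until then, I will enter "PCR profile IIb, serotype unconfirmed."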